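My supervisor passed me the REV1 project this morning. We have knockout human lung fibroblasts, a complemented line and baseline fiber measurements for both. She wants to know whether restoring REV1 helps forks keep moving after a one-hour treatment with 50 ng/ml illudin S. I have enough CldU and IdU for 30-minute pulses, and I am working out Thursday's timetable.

My instinct is to add IdU right after treatment, but illudin S needs activating and its effect keeps growing after washout. Both lines could look healthy that early. I will therefore pulse CldU first, wash, treat, wash again and allow three hours in plain medium before IdU.

I will lose joined tracks, which matters less than missing the defect. I can still divide each sample's median IdU length by its median CldU length. Since that timing has little evidence behind it, I will first check zero, one and three hours using PCNA-K164R and wild-type cells.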